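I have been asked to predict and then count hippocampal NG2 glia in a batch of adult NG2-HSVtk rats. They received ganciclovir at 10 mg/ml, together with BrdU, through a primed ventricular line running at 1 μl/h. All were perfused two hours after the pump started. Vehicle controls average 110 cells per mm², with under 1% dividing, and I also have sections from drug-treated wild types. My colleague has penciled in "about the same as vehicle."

Counts like these fall when HSVtk-expressing cells incorporate activated ganciclovir while copying their DNA and later die. Over a sustained infusion, neighbors divide to replace them and probably become vulnerable in turn. At this dose I would therefore expect about 85% loss after one day and over 99% after two, despite the low resting division rate.

These brains, however, were fixed at two hours. That leaves no time for rounds of death, replacement and further death, so I can use the resting fraction as my colleague did.

I start with the dose. Concentration × flow × 24 gives 10 × 1 × 24 = 240 μg daily, of which these rats received 20 μg.

Next I multiply control density by the surviving fraction. Even if every dividing cell had already vanished, I would have about 110 × 0.99, or 109 cells per mm². I could not distinguish that from vehicle. This schedule gives us an early baseline, and if we later want complete depletion, I will request the full two days.

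To verify, I will count cells positive for both NG2 and Olig2, since NG2 alone also marks pericytes and debris. I will keep the hemispheres separate because any loss should be greater on the infused side. I will also check for extra Olig2-positive, NG2-negative cells, which would suggest marker loss. BrdU labeling should still be sparse. The treated wild types, pericyte coverage and a stain for blood-brain barrier leakage will address specificity.

Extensive ablation can bring inflammation and neuronal death. I expect little this early, but I will inspect the neurons anyway.

The timing evidence is thin and labs report mixed results, so our own counts must confirm the forecast. I am leaving it at about the same as vehicle.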